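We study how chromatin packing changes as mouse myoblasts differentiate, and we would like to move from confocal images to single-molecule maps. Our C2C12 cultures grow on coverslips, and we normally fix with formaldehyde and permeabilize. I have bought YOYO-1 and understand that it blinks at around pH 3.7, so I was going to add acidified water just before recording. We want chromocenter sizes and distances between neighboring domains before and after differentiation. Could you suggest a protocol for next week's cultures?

Your most important change is to replace the acidified water with a buffer that becomes acidic over hours. Formaldehyde does not lock nuclear dimensions. An abrupt transfer can take away roughly 40% of the volume in ten minutes, despite the low salt, and you could mistake that for tight packing. You would also get more background and fewer localizations.

First, give some dividing cultures EdU for about 12 minutes. Fix and permeabilize as usual, then couple a far-red dye to the EdU to create landmarks. Differentiated cells will not be replicating, so use nuclear volume to check those.

Next, digest RNA with RNase, incubate in about 12 nM YOYO-1 for 45–60 minutes so the nuclear interior stains, and rinse. Collect 3D confocal images in PBS at positions you can find again.

Make up PBS with 10% glucose, 40 µg/ml catalase and 0.5 mg/ml glucose oxidase, and seal it over the cells immediately. The enzyme consumes oxygen while gradually generating gluconic acid. Stored mixture has already acidified and would defeat the purpose, while pyranose oxidase would never bring the pH down.

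Leave the samples for three to five hours and read the pH of a matching preparation. Look for a value under 4 at about three hours and close to 3.7 at five. Start recording when fluorescence has dropped to around one fifth and individual flashes are visible with 1–2 kW/cm² near 490 nm.

Finally, return to your reference nuclei and compare volumes, focus numbers and nearest-neighbor centroid distances. Detecting about 10% fewer foci is normal and pushes spacing upward without any expansion.

Do this check at both stages, because the shrinkage figure is based on sparse evidence from human cells and its mechanism is unknown. Do not apply a 40% correction to your slowly acidified samples. Good agreement supports overall preservation, though it cannot settle what happens below confocal resolution.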